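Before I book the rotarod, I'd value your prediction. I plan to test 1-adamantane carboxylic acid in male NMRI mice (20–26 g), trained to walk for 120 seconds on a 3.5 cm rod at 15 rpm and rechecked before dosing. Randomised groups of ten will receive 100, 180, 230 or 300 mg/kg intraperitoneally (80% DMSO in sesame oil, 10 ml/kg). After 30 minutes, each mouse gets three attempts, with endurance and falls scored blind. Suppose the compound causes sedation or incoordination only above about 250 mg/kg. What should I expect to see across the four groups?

At first sight, the 100, 180 and 230 mg/kg groups should last about 120 seconds, with falls only at 300. But how much solvent are they getting? At 80% of 10 ml/kg, that's 8 ml/kg of DMSO, or nearly 9 g/kg, which approaches the lethal range in mice. That alone is likely to cause lethargy, abdominal pain and poor coordination at 30 minutes. Every group gets it, and your pre-dose check can't separate it from the drug.

So I expect falls in all four groups, perhaps worst at 300, with your threshold obscured. Before booking, reformulate, perhaps as the sodium salt or a methylcellulose suspension, and add a vehicle-only group.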